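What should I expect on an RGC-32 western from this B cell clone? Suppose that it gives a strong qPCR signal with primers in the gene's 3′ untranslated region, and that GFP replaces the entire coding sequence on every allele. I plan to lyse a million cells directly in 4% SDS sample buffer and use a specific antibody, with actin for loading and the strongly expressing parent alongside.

Plenty of transcript beside a possibly empty lane would normally raise the question of recovery, since an incomplete extraction can make a little protein look like none. That happens to RGC-32 in B cells, where adding 300 mM NaCl to SDS buffer can expose overlooked expression.

But there has to be some protein to overlook, and your clone has no sequence left to encode it. Your primers are detecting the untranslated region retained on the GFP message.

Expect an RGC-32 band in the parent, none in the clone, and similar actin in both. Use your usual buffer, load equal cell equivalents, and take the blank lane at face value.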